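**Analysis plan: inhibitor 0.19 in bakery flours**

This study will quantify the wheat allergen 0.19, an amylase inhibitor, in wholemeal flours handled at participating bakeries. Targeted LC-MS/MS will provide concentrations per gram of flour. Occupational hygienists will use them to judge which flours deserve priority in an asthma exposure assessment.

In some wheat flours, 0.19 reads markedly lower after hot propanol/Tris/DTT extraction and acetone precipitation than after mild ammonium bicarbonate extraction. Selecting propanol for its high protein yield could thus understate exposure.

**Preparation.** Flour (50 mg) will undergo two extractions in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8), each lasting 30 minutes at 22°C. Supernatants collected after 25 minutes at 3,550 × g will be combined and vacuum-dried for digestion.

**Verification.** As the relative performance of these workflows differs among laboratories, one representative bakery flour will first be analysed by both, in triplicate, against labelled 0.19 peptides. The propanol arm will precipitate 1.5 mL of a 2 mL extract, so its amounts will be multiplied by 4/3 before division by flour mass. The comparison will rest on 0.19 itself, because a family total can hide differences between inhibitors.

**Decision.** Propanol will be permitted only if its 0.19 result reaches or exceeds the bicarbonate value. Otherwise, all bakery flours will be prepared with bicarbonate.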